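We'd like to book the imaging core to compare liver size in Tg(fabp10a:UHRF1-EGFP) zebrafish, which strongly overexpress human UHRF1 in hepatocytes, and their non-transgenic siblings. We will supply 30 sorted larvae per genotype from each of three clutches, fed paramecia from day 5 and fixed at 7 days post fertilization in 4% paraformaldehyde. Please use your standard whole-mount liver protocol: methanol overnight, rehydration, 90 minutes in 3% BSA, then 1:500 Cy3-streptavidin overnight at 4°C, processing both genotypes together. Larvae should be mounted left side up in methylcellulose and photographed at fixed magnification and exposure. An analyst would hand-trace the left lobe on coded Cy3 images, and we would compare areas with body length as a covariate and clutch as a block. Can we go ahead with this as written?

Coded tracing, joint processing and blocking by clutch cover observer bias, staining batch and family differences. Transgenics might feed or grow less, but body length accounts for much of that. Methanol shrinks tissue, though both genotypes receive it, and left lobe area is a reasonable size measure with consistent mounting.

That leaves what the analyst actually traces. Streptavidin outlines the liver because hepatocytes are rich in endogenous biotinylated enzymes, so the signal depends on their metabolic state. You are strongly overexpressing an epigenetic regulator in those very cells. If that lowers their biotin content, thin margins or whole patches could fade against the neighboring gut, and a dim liver would be traced as a small one. The error would repeat in all three clutches, and neither coding nor fixed exposure would remove it. I don't know that UHRF1 does this, but nothing in the plan separates lost staining from lost tissue.

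Comparing Cy3 brightness would not settle it, because a truly smaller liver is also thinner and may look dimmer. You need a second outline of the same organ. The EGFP fusion offers one, since even a nuclear signal shows how far the expressing hepatocytes extend, but methanol can quench it, so it should be detected with an antibody.

Before booking the full run, take about ten spare larvae per genotype through the protocol, adding anti-GFP and DAPI, and collect confocal stacks. Compare the Cy3 boundary with the anatomical liver edge in both groups, using GFP to confirm hepatocyte identity in transgenics. If the boundaries agree equally well in both genotypes, I am confident you can proceed as written. If transgenic liver extends beyond the Cy3 signal, measure both genotypes by the anatomical outline instead.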